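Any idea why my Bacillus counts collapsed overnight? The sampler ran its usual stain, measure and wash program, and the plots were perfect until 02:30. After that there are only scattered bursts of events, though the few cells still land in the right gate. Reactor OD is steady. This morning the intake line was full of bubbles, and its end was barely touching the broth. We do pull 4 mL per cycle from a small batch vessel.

Your sampler has almost certainly drawn the broth down to the tip of the intake, and has been sucking air since 02:30. That explains the bubbles and bursts, while the steady OD and correctly placed cells suggest the culture and stain are fine. At 4 mL per cycle, sampling every half hour would remove 96 mL in twelve hours.

To get going again:

- Lower the intake aseptically and secure it at least 1 to 2 cm below the lowest level you expect, clear of the impeller and sparger. Avoid topping up with medium, which would change your batch.
- Prime the sampling line until it is free of bubbles, then run the cytometer's debubble routine, since air has probably reached the flow cell.
- Run a wash followed by beads, looking for a steady event rate and the usual peak width.
- Run one automated cycle alongside a hand-drawn sample at the same dilution. Matching counts and a smooth time plot confirm the fix.

If bubbles persist with the tip submerged, try drawing from a tube of sterile buffer. A clear line means you were catching sparged gas or foam, so reposition the intake. Continued bubbles point to a loose fitting or cracked tubing on the suction side, or a partial blockage. Tighten or replace that section, and sample by hand in the meantime.

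Before the next overnight run, multiply the number of cycles by the true draw, including any line flush, and allow for evaporation and manual samples. Aim to remove no more than about 10 to 15% of the starting volume, using smaller draws, longer intervals or a larger culture. Set the intake depth with stirring and aeration on, as both change the surface level.

Exclude the counts after 02:30, and check the time plots of the preceding few cycles for gaps. Record the remaining volume too, because a large drop may have altered aeration.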